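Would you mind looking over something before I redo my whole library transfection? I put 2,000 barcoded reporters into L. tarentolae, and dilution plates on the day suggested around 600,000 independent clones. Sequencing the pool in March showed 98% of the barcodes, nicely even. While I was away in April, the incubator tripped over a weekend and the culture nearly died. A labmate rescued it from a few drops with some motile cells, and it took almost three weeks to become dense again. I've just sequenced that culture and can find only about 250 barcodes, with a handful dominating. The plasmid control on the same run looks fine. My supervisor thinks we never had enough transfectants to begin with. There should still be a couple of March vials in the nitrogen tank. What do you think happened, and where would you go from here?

The April crash almost certainly bottlenecked a good library, so you probably don't need to retransfect. Your 600,000 clones gave about 300 per barcode, and the even March pool argues strongly against too few transfectants. Regrowth from a few survivors explains both the missing barcodes and the dominant handful, while the plasmid control makes a sequencing fault unlikely.

I would go back to the freezer:

1. Thaw one March vial, leaving the other frozen. Put all of it into about 10 mL of medium with haemin at 26°C, and restore selection after a day.
2. Dilution plate a small sample at thawing. Ideally you want at least a million viable cells, or 500 per barcode.
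3. Expand, transferring at least two million cells per passage, and freeze ten or so vials early, split between two locations.
4. Sequence duplicate PCRs, each with about 200 ng of genomic DNA, alongside the March DNA if any remains.

If you recover roughly the March distribution, that answers your supervisor's concern and you can carry on. If it is patchy, thaw the second vial and sequence that too, since pooling them may fill the gaps. Retransfect only if coverage is still poor.

Retire the rescued culture, because further growth cannot restore lost barcodes, and start each major experiment from a fresh vial.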